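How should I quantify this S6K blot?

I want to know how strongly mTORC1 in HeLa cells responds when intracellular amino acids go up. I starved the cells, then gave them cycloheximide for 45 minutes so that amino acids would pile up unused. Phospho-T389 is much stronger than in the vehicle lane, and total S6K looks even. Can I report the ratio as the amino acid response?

Best answer: Report it as a response to translation inhibition. Cycloheximide also stops cells replacing NPRL2, a subunit of GATOR1, which holds mTORC1 down during starvation. Losing that restraint could darken your band by itself.

Tagged, overexpressed NPRL2 has a half-life near 15 minutes. The fraction left is 2^(−time/half-life), so your treatment could leave just an eighth. The native protein may last longer, and its loss hasn't been proven to cause the activation, so you can't calculate a correction.

Repeat the experiment without the drug. Starve for 50 minutes, with dialyzed serum if you need serum. Add warm, pH-neutral amino acids, including glutamine, to normal medium concentrations, keeping glucose and serum unchanged. Lyse 10 minutes later and compare phospho-T389/total S6K with mock-treated starved cells.

If you must block translation, measure NPRL2 with a validated antibody, plus amino acids and phosphorylation, at 0, 5, 10, 15 and 30 minutes in drug and vehicle. Look for the latter two rising before NPRL2 drops. Even then, other unstable inhibitors such as REDD1 could contribute.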